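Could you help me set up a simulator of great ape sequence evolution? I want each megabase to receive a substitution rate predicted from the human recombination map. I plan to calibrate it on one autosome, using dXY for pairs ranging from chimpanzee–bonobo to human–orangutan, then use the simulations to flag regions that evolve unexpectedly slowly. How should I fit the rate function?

First find out whether one function can serve the whole autosome. There is a great ape chromosome where divergence and recombination covary positively overall, increasingly so with older splits, while in its middle half they covary ever more negatively. Its rapidly diverging, highly recombining ends conceal this. An increasing function fitted there would point the wrong way in the interior and could flag ordinary regions as slow.

Other groups' findings are mixed, so check your autosome before calibrating:

1. Compute each pair's dXY–recombination covariance in 1 Mb windows, using all positions and then those between 25% and 75% of the length.
2. Regress both sets on split time.
3. Obtain slope intervals by resampling genomic blocks. Apply each draw to all pairs, since they are not independent.
4. Repeat with boundaries at 20% and 80%.

An interval that includes zero leaves that direction unresolved. Record both slopes and require your simulations to match them within their uncertainty. If the overall interval is above zero and the interior intervals remain below it, fit the interior and ends separately before flagging anything.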